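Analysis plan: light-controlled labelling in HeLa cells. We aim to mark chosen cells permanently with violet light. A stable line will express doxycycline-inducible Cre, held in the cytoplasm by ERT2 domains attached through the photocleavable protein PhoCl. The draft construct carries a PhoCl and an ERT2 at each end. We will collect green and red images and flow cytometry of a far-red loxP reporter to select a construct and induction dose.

**Construct.** We will replace the draft with full-length Cre-PhoCl-ERT2-ERT2, leaving Cre's N-terminus free and joining the ERT2 domains with about seven glycine-serine residues. Flanked Cre can photoconvert without recombining in stable, inducible cells, possibly because release requires two cleavages. In the replacement, one cleavage removes both anchors. Evidence is limited, so the draft will remain as a comparator.

**Treatment.** We will sort low and high expressers by induced green fluorescence before introducing the reporter. To limit leak, cells will receive only 2-10 nM doxycycline for 24 hours. Promptly after washout, we will begin three 30-second exposures, four hours apart, at 405 nm and 0.5 mW/mm².

**Endpoint.** Reporter-positive fractions will be measured on day six in untreated, light-only, doxycycline-only and doubly treated wells. Red PhoCl fluorescence will serve only to confirm exposure.

**Decision.** We will calculate (doubly treated − untreated)/(doxycycline-only − untreated) and select the highest ratio that supplies enough labelled cells. Some dark recombination is expected and will be reported alongside it.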